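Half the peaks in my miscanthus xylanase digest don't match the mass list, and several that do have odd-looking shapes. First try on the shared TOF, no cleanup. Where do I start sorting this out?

Start with cleanup and calibration, since salts in a crude digest can explain both extra peaks and poor shapes. Desalt an aliquot on graphitised carbon, washing with water and eluting with 50% acetonitrile. Spot it 1:1 with DHB (10 mg/mL in 50% acetonitrile, with 1 mM NaCl) and use positive reflector mode. Alongside it, run a xylo-oligosaccharide standard, an enzyme-only blank and a no-enzyme sample. If you have no cartridges, try a tenfold dilution.

- If the standard also looks wrong, lower the laser to just above threshold and recalibrate on a neighbouring spot. If it stays broad or split, ask the facility to check the extraction settings.
- If cleanup removes the extras, they were probably adducts or salt clusters. Potassium adducts sit 15.97 above sodium ones.
- If sharp extras remain in ladders spaced by 132.04, your list is probably incomplete. Plain sodium adducts fall at m/z 569.17, 701.21 and 833.25, but miscanthus xylan is heavily acetylated unless alkali treated. Add 42.01 per acetyl, 176.05 per feruloyl and 190.05 per methylglucuronic acid.
- If peaks also appear in the controls, treat them as background. Spacings of 162.05 suggest hexose oligomers, and 44.03 suggests PEG.

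Should the spectrum still be crowded, treat an aliquot with 0.1 M NaOH for an hour at room temperature, neutralise and desalt. Esterified peaks will collapse into their parent series.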